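Can a model fit acceptably while an untested assumption distorts its answer?

Geneticists date population expansions from a histogram of DNA differences, usually allowing just one expansion. If the histogram has two peaks, the model follows the larger and may still pass its fit test, so sites with a common history receive very different dates.

Neutron reflection analysts usually impose one film structure on samples made with different hydrogen isotopes. Yet material beneath the surface can appear in two mixtures and be undetectable in a third, possibly because deuterium alters assembly. A shared fit then has to compromise.

In both, a structure decided beforehand pushes its error into whatever can still move.

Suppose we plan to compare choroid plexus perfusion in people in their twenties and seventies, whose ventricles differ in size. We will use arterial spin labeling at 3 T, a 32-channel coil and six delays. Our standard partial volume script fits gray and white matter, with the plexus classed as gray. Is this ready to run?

Our counterpart to the single expansion or shared film is the two-compartment list. It excludes cerebrospinal fluid (CSF), which receives labeled water. The gray matter coefficient takes up that signal, and differing ventricles could turn the excess into an apparent age effect.

Neutron analysts relax their constraint only when the fit clearly improves. We include CSF by default, because omitting it inflates plexus estimates by roughly 30% and cortical ones by 10%. Amend the script first:

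1. Resample all three fractions into perfusion space.
2. Fit and subtract the arterial component.
3. Regress on all three at each delay, using 5×5 kernels.
4. Fit perfusion to the gray matter coefficient.
5. Never interpret the CSF coefficient as blood–CSF exchange, since arterial signal survives subtraction.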